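A component can matter and still be removable without visible effect, provided another route reaches the same end. I've been reading about protein export from the Golgi, the cell's dispatch compartment. Without the sorting factor AP-1, fluorescent cargo leaves about as quickly as ever, because it escapes in tubules that depend on microtubules. Only with microtubules dismantled does the missing factor slow departure. The general point is that measuring completion tells me nothing about the path taken.

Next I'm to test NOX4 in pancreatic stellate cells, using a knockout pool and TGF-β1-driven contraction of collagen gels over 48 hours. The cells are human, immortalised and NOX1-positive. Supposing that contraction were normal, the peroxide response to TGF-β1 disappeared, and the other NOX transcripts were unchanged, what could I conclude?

Contraction is my measure of completion, and I'd have shut only one path to it. NOX4 stands where AP-1 did, with NOX1 as the possible escape route. Calling contraction oxidase-independent could throw away a real mechanism, so I could say only that NOX4 loss didn't prevent it. I also can't rely on a drug to expose the bypass, because diphenyleneiodonium, the usual oxidase inhibitor, hits other flavoproteins too.

In stellate cells from liver, knocking out NOX4 can remove the stimulated H₂O₂ rise while leaving basal production higher than before. NOX1 sustains it with no change in expression, accompanied by more p22phox, their shared subunit. Even there the literature is divided, so pancreatic cells need their own test.

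I'll compare unnormalised H₂O₂ rates per mg protein in both genotypes, with and without TGF-β1, and measure p22phox and the other partner subunits. If knockout output is high, I'll transiently silence NOX1 before casting gels, and require both peroxide and induced contraction to fall before reporting redundancy.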